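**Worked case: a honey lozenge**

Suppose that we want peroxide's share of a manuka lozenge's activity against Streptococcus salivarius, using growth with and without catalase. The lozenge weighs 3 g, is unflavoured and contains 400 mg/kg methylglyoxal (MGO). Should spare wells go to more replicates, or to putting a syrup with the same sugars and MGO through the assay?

The estimate assumes that removing one active substance leaves another untouched. When that fails, the difference mixes their effects. In petals, for example, prolonged iodide treatment against peroxide also raises the superoxide signal, by an unknown route.

Here the second substance is MGO, whose inhibition catalase can weaken. Peroxide may thus receive too much credit, however many replicates are run. For this organism and product, that remains a suspicion.

Choose the syrup, which tests it. Dilute it exactly like the lozenge, and run both with and without catalase. Compare growth delays over 24 hours, since sub-inhibitory manuka chiefly extends lag. If catalase barely shifts the syrup's delay, simple subtraction suffices. Otherwise, peroxide is supported only by rescue clearly greater than the syrup's.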